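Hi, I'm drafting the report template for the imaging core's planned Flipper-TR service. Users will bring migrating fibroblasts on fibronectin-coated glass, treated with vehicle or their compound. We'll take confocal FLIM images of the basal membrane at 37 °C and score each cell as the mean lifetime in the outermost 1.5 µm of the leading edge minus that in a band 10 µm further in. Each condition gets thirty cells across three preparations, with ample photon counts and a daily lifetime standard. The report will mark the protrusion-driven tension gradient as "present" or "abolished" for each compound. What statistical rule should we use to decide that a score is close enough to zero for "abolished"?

A nonsignificant difference from zero would reward noisy experiments, so my starting point is an equivalence test. Cells share preparations, which makes the replication closer to three than thirty. Ample photons and the daily standard take care of most fitting noise and drift. But before choosing a margin, I need to know whether losing the protrusion-driven gradient would actually give zero.

Flipper-TR lifetime reports lipid packing, which depends on composition as well as tension. Subtracting within a cell cancels a uniform shift, but leaves spatial differences. The outer 1.5 µm and a band 10 µm inward differ in adhesions, cortical attachment and membrane traffic. The lamellipodium is also thinner than the confocal section, so the edge includes both membranes, while the inner band can include labeled vesicles. None of these differences has to vanish when protrusion stops.

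A compound could therefore eliminate the protrusion-driven component and still score "present", or cancel the contrast through lipid changes and score "abolished". Vehicle cells can't tell me the residual offset, and I can't assume it is small relative to the signal. More cells would only measure the mixture more precisely.

I need an empirical reference: cells on the same coating, still spread, with protrusion acutely arrested and the arrest confirmed by time-lapse imaging. With that in each preparation, I can calculate compound-minus-reference differences from preparation means and require their 90% confidence interval to lie within a preset margin. A quarter of the vehicle-to-reference separation in a pilot seems reasonable, though that fraction is a judgment. Three preparations may often be inconclusive, and if vehicle and reference don't separate, the score cannot support a call.

Testing against zero carries a serious risk of mislabeling compounds, so I'll build the template around equivalence to that arrested reference. Because compounds can also alter packing directly, it will describe the lifetime gradient as "equivalent to arrested control", "different from arrested control" or "inconclusive", without declaring the tension gradient abolished.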